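When does a positive cell belong to the wrong population? In fly larvae, a common system makes mutant lineages fluoresce by removing a repressor gene. It works well in wing tissue, but central brain stem cells can silence the gene, probably epigenetically. Normal lineages then join the mutant count and weaken the apparent effect.

In cultures of rat fat stromal cells, several accepted markers of myelin-forming cells are present before reprogramming even begins, so staining overstates conversion. Through different biology, both methods lose their exclusivity on moving to a new setting.

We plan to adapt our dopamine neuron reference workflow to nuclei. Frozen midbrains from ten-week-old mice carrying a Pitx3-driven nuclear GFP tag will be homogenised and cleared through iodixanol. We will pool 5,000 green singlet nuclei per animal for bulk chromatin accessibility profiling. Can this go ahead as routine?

The tag is the sole evidence of identity in a new preparation, so every population sharing it will enter the average. Nuclei from other Pitx3 neurons would be our false clones or unconverted cells, and their open chromatin would be assigned to dopamine neurons. A reporter-negative control would not reveal them, because their label is real.

With whole adult cells, Pitx3-eGFP captures neurons low in the dopamine transporter Slc6a3. Around half are non-dopaminergic, and isolation can take the group from about 10% of labelled cells to above 50%. Nuclei may escape that enrichment, but this needs checking, and extraction cannot make Pitx3 more selective. Before production runs:

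1. Count tag, TH and Slc6a3 overlap in age-matched sections through the midline.
2. Add a Dat-Cre-dependent label that remains with nuclei, and require both signals.
3. Sequence RNA from individual sorted nuclei to confirm identity.
4. Compare subtype fractions with tissue, and report the exclusion of transporter-low dopamine neurons.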